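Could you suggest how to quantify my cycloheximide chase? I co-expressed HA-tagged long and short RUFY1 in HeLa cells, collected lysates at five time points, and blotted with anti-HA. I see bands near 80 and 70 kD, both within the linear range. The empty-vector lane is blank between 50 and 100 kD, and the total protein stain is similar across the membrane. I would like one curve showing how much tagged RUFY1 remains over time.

Add the two bands together. The time to leave one out is when the antibody picks up an unrelated protein at an isoform's size. That happens with the RUFY1 antibody sc-398740 in HeLa, where the 70 kD signal is unaffected by knockdown. You are detecting the tag, however, and your empty-vector lane has nothing at either position. Both bands therefore depend on your constructs, and the ordinary analysis applies.

1. Draw a box around each band, using the same dimensions across the time course, and take background from a clear area nearby.
2. With the bands displayed bright on dark, multiply each box's area by the difference between its mean and the background mean.
3. Sum the two values and divide by that lane's total protein signal.
4. Express each result relative to time zero on the same membrane.

Label the curve "total HA-tagged RUFY1 remaining." Dropping the lower band would discard real short isoform, which is part of the pool you set out to follow.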